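Dear student,

A bone biologist naturally assumes that round, empty spaces beside bone are fat cells. In grafts grown from cells in gel, however, they can be fat-free, probably just remaining gel. Without a confirming stain, the graft is credited with tissue it never made.

Similarly, a program measuring pores in a gel assumes that every edge is a wall. An isolated droplet supplies an edge too, and the measured pore shrinks. Both errors come from letting form establish identity, which brings me to your plan.

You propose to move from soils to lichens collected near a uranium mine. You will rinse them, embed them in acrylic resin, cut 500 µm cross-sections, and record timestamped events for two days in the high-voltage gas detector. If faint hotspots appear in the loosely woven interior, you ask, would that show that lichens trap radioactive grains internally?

Those spots would be as anonymous as the holes and edges. In resin sections above about 100 µm thick, surface air pockets can mimic weak sources, probably through discharge. I can only suspect this in lichens, but loose tissue may retain air, so you could infer trapped grains exactly where resin penetrated worst.

You cannot settle it with spectra, or by moving a section, pockets and all. Follow each spot through about 25 equal time bins instead. A grain should count steadily, a pocket should rise for hours and level out, and dust or electronic discharges should subside. Check rising spots for voids by electron microscopy, and base your claim only on the steady ones.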